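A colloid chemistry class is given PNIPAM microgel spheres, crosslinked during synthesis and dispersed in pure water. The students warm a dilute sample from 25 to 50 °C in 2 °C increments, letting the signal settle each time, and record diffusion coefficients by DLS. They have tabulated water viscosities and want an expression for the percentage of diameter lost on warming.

Comparing diffusion coefficients alone would overstate shrinkage, because warming speeds diffusion even at constant size. Stokes–Einstein gives d = kT/(3πηD), with Boltzmann's constant k, absolute temperature T, viscosity η and diffusion coefficient D.

Uncrosslinked PNIPAM would make d depend on heating rate too, requiring a rapid jump. These spheres are crosslinked networks that settle to equilibrium, so the stepped data serve as collected.

Dividing the hot (h) expression by the cold (c) cancels the constants:

Percentage lost = 100 × [1 − (T_h η_c D_c)/(T_c η_h D_h)].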